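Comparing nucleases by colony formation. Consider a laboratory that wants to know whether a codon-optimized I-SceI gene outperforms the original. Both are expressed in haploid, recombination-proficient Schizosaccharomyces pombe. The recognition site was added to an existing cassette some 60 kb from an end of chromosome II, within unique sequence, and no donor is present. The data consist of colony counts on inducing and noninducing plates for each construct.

First put the target where a break kills: between essential genes, without nearby flanking direct repeats, as at lys1. Near a dispensable end, almost every cell can heal, because degradation can travel roughly 20 kb inward to a repeat that recombines to provide a new end. Both enzymes would then look inactive. At a validated internal site, divide induced by uninduced colonies and normalize to a no-site control. Lower survival means greater activity. Few ends have been examined, so test any terminal site by comparing plating with early cutting on a Southern blot.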